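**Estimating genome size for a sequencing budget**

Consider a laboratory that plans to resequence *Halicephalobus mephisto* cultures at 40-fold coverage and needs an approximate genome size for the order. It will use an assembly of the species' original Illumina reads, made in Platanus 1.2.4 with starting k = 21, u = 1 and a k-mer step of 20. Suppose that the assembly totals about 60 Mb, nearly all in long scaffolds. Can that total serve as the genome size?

It can. Assembly length becomes badly misleading for this nematode when the assembly shatters, as it does in Platanus with a step of 1 or in SOAPdenovo2 at several k-mer sizes. Such assemblies are around 50% too long, with most of the surplus in pieces under 1 kb, even though part of the genome is absent. They are recognized by a large loss of length when the cutoff rises from 200 bp to 1 kb, combined with mapped heterozygosity far below the GenomeScope estimate. They need to be rebuilt, because filtering discards real genes.

The laboratory, however, is using a step of 20. With these reads and the stated parameters, steps from 2 to 30 yield contiguous assemblies without that gross expansion. The usual calculation therefore applies.

1. Sum the scaffold lengths, and note the minimum length included. Call the total G, which here is about 60 Mb.
2. Multiply G by the desired coverage. For 40-fold coverage, 60 Mb × 40 gives 2.4 Gb of usable sequence per culture.
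3. Divide by the bases in a read pair. With two 150-base reads, 2.4 billion ÷ 300 gives 8 million pairs.
4. Allow for trimming, duplicates and reads from food bacteria by dividing by the fraction expected to be usable. If the laboratory assumes 80%, it needs 8 million ÷ 0.8, or 10 million pairs.
5. Record the read set, assembler version and settings with the estimate, since the suitability of step 20 belongs to this combination.

A contiguous assembly may still contain locally expanded or collapsed regions. These matter when counting the members of a gene family, but a sequencing budget needs only an approximate total. The laboratory should take 60 Mb as its working size and order about 10 million read pairs per culture.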